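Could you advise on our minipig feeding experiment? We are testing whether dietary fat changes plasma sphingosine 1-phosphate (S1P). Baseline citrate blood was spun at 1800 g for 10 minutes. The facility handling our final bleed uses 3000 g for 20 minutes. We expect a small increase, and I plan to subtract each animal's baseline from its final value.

The facility's spin alone could produce your increase. S1P falls as platelets are removed, but prolonged hard centrifugation can lift it slightly again, perhaps through release from packed red cells.

Ask the facility to use your baseline settings. Count platelets regardless, because clearance differs between labs for unknown reasons. If settings must differ, expect baseline to read lower only if counts confirm clearance. Findings in people are mixed, so check in your pigs: process fresh blood both ways, calculate exp(mean(ln(hard/moderate))), and divide final values by that factor before subtracting.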